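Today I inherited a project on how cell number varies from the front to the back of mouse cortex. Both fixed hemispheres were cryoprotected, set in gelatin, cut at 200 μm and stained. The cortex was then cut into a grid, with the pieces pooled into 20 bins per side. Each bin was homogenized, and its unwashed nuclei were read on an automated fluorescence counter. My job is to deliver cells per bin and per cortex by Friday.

The counter can only see what reached the suspension. A grid involves much the same cutting, trimming and transferring as dissection by anatomical area, so these sums could be about 25-30% low. Omitting washes does not rule that out.

Ideally I would divide an intact hemisphere's cortical count by the sum of the opposite side's bins, then scale that animal's bins by the ratio. Here both sides were sectioned, and comparing them would hide a loss they share.

The preparation is close enough to borrow the factor for finely dissected 200 μm mouse sections. I will multiply each bin by 1.4, show the raw values, and label the results as estimates using a borrowed factor. Support for that number is slim, so I will allow at least 1.25-1.6. Each bin's share stays the same, and any selective loss stays uncorrected.

I will also request a few more brains, grid one side and homogenize the other cortex whole, matching the borders and white matter. That will give us our own factor.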